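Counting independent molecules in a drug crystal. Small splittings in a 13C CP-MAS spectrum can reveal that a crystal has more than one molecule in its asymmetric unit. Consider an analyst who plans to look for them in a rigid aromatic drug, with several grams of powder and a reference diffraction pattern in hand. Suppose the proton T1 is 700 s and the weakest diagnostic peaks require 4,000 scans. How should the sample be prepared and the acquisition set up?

Simply packing the powder commits the analyst to about six weeks, since the most efficient recycle delay is 1.3 times T1. A relaxation agent may help, and adding one need not involve solvent or co-crystallization. In benzamide:nicotinamide, dry milling with copper(II) chloride can shorten T1 by about three orders of magnitude with no change detectable by diffraction. That evidence is slight and concerns a form that grinding favours. A drug may respond less, and even a stable polymorph can convert, which would invalidate the count.

Take two expendable portions and add 1.6 mol% anhydrous CuCl2 to one. Ball-mill both dry for 30 minutes at 30 Hz. The undoped portion shows whether milling is sufficient by itself. Compare each diffraction pattern with the reference, measure T1 with delays long enough to reveal a slow component, and check that the lines remain narrow enough to show small splittings.

Altered reflections or new resonances call for gentler milling or untreated material. Persistently slow relaxation calls for another loading, another dopant or long delays. Otherwise, acquire at 1.3 times the new T1 on a fast, well-resolved portion, choosing copper only if it is needed.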